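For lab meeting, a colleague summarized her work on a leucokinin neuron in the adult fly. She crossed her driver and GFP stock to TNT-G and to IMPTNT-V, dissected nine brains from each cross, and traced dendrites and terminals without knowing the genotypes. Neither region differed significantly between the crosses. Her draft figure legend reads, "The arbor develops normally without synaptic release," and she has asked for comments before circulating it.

The tracing is careful, but the word "normally" needs a group that is missing. Both crosses express a toxin construct. Although IMPTNT-V is nominally dead, it can modestly change an arbor and might still have some activity. These data cannot distinguish two normal groups from two similarly altered ones.

She should repeat both crosses beside a third carrying only the driver and GFP in the same background. After checking that labeling is comparably bright, she should calculate all three pairwise differences for each region, with confidence intervals.

The gap between IMPTNT-V and GFP alone tests her control, and a nonsignificant result is insufficient: the interval must exclude any shift she would care about. The gap between TNT-G and GFP alone tests her legend. The gap between the toxin lines shows what the active form adds.

Her conclusion may survive, since evidence against the control is narrow and a dramatic phenotype would probably have shown up already. Meanwhile, the legend should say only that no difference was detected between the constructs.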